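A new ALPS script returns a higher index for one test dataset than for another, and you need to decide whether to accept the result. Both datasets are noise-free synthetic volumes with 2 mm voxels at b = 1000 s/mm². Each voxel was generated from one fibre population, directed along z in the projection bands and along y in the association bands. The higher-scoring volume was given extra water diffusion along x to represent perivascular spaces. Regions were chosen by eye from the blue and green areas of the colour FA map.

Synthetic diffusion data arise by calculating the signal from a specified set of compartments, so each voxel contains exactly what its author put there. The index rises whenever something increases diffusion along x relative to the other direction perpendicular to the fibres.

In real white matter, that something can be a minority of left–right axons, which raise Dxx while the voxel stays blue or green. This is why regions in brain scans are best placed on a map blacked out where the middle eigenvalue exceeds about 1.8 times the smallest. Here, however, every voxel was built with one fibre population, and none runs along x. There are no crossings to exclude, and placement by colour is correct. Masking could only discard the signal you deliberately added.

Keep the ordinary map and finish the usual checks.

1. Confirm that the projection bands appear blue and the association bands green. Other colours suggest that axes have been swapped in the gradient table or image.
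2. Choose a slice containing both bands, and keep each 2 × 2 voxel region wholly inside its band. Use identical coordinates in the two volumes.
3. Extract mean Dxx and Dyy from the projection region, and mean Dxx and Dzz from the association region.
4. Work out (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc) by hand, and compare it with the script's answer. Do this for each side if both were modelled.
5. Compare the diffusivities with those implied by the simulation settings. Agreement should be very close for signals generated from a single tensor, while modest departures are normal when one tensor is fitted to several compartments.

If these checks pass, accept the higher index as the expected response to the added diffusion along x. This verifies the script's calculation, although it does not show that the index measures glymphatic function in living tissue.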